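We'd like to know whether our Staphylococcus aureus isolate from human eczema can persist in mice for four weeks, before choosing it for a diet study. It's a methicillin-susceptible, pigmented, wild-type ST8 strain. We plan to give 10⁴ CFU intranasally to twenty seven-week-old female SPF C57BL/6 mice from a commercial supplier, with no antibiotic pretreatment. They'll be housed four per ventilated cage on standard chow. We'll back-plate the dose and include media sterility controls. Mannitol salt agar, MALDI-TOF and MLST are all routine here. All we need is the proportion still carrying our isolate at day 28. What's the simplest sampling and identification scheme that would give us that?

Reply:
The tempting scheme is to plate noses at day 28 and count every mouse yielding S. aureus, which works only if your inoculum is the sole source. SPF status covers a supplier's exclusion list, and S. aureus is often tolerated. Some breeding colonies carry mouse-adapted strains that pass from mother to pup and persist for months. Your back-plating and sterility controls would never reveal these, and residents would look like your isolate on mannitol salt agar and by routine MALDI-TOF. With a small dose of a human strain, they could account for every positive.

Pigment and methicillin susceptibility won't settle identity, since residents can share both. A resistance-marked derivative would, but it means extra work and testing something other than your wild type. MLST is already available and should suffice, provided the mice don't arrive with ST8.

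Sampling site matters less. A live mouse's nostrils are hard to swab well, but homogenized nasal tissue at the endpoint is sensitive, and faeces will catch gut carriage. Cagemates may also reinfect one another, but that is acceptable if the diet study uses the same housing. Just report results by cage too, since twenty mice represent only five independent groups.

I would therefore sample twice. Before dosing, culture a nasal swab and faeces from each mouse, and use a different supplier barrier if S. aureus turns up, because residents could exclude your strain as well as mimic it. At day 28, plate nasal homogenate and faeces on mannitol salt agar, with salt broth enrichment, and confirm the species by MALDI-TOF. Then run MLST on a colony from each positive mouse, plus any distinct morphologies, since baseline screening can miss light carriage. Score a mouse as carrying your isolate only if it yields ST8.

Your animals may well arrive clean, but resident carriage is a real enough risk that I wouldn't trust species identification alone. With a negative baseline and matching sequence type, I'd be confident in the proportion.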